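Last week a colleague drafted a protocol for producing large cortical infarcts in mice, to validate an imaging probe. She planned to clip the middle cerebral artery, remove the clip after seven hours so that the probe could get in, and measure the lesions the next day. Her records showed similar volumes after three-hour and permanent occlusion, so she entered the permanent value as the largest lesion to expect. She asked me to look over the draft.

My review questioned that upper limit. Her matching volumes show that reflow rescues little by three hours, but reopening later can add damage. In spontaneously hypertensive rats, six-hour release can leave 24-hour infarcts about half again as large as permanent occlusion, despite a plateau at two to four hours. Laboratories disagree about this effect, and neither its size nor its timing can be assumed for mice. I recommended piloting seven-hour release alongside permanent occlusion, confirming reflow visually, and measuring edema-corrected volumes 24 hours after clipping. That pilot should set her expected range.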